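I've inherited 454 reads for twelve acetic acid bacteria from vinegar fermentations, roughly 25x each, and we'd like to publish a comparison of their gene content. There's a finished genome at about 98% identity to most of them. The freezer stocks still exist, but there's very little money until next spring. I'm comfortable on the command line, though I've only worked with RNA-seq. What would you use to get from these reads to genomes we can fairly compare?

I'd assemble each strain de novo with Newbler if you can get it, or MIRA, which is free and also understands 454 errors. Building genomes from the reference would hide the strain-specific genes you want.

- Start from the SFF files if available, trim adapters and barcodes, and use identical settings throughout.
- Check assemblies with QUAST and CheckM, and species assignments with FastANI. Expect dozens to hundreds of contigs, as these bacteria carry many insertion sequences.
- Annotate everything, including the reference, with Bakta, keeping unplaced contigs because they may be plasmids.
- Cluster genes with Panaroo, which helps rejoin fragments and recover missed genes. Use sensitive mode, since strict mode can discard real plasmid genes.
- Confirm important absences by mapping that strain's reads with BWA-MEM to a strain carrying the gene, then PCR the few behind your main claims.

The main trap is that 454 miscounts homopolymers, creating frameshifts that look like gene loss. Treat those pseudogenes as unconfirmed, and leave transposase, rRNA and tRNA counts out of the comparison, because repeats collapse or drop out. Tandem tRNA arrays can vanish whole, so even a tRNA type with no copies left may be an assembly artefact.

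That can support a gene content paper now. If your story depends on broken genes, add 50x Illumina in spring, or Nanopore if it depends on plasmid structure. Grow the stocks with minimal passaging, as these organisms readily lose plasmids and traits.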